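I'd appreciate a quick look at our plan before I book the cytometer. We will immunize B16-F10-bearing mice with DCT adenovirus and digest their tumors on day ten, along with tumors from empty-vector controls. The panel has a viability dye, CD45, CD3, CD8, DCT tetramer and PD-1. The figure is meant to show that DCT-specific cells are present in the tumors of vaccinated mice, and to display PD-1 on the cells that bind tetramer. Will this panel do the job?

Your panel will do it. Tetramer becomes misleading in these melanomas when its count is taken as the whole DCT response, or used as the denominator for a functional percentage. It detects fewer cells than IFN-γ staining, which makes the response look smaller and its impaired cells look fitter. Questions about size or function therefore call for both assays.

Your figure asks whether specific cells are there and what the tetramer binders express. A positive stain establishes their presence however many others go unstained, and the binders are exactly the population you intend to describe. A stimulation assay isn't needed for either claim.

Process the vaccinated and control tumors together. Gate on live, single, CD45-positive CD8+ T cells, and set the tetramer boundary with a fluorescence-minus-one control and an irrelevant tetramer. Set the PD-1 boundary with its own fluorescence-minus-one control. Show the tetramer plots for both groups, add the PD-1 histogram labeled as tetramer-positive CD8+ T cells, and book the cytometer for the panel as it stands.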